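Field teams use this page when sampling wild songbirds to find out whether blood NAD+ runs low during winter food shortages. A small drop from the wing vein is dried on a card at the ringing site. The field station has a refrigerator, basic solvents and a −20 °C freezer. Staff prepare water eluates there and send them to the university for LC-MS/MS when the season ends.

Each reading reflects two opposing changes. NAD+ first decays on the paper. Once eluted into water, it can accumulate despite freezing, to roughly double or more, probably because enzymes remain active. A high value from such a tube cannot show that a bird had enough.

1. Pack guanidinium-coated cards, because they block this accumulation. Chill the dried spots and process them quickly to limit decay.
2. Make eluates in water with labelled internal standard, and bring them to 67% acetonitrile with two volumes of solvent **at the station, before freezing**. Treatment at the university would be too late.
3. Before the season, measure several birds' samples fresh and after the planned delays, including birds with low levels. Assess spots and extracts separately, aiming for 100 × stored / initial concentration of 85–115%. This matters because the sparse human evidence may not transfer to birds.
4. Include matching blood extracted on collection, to reveal overall bias near your threshold.
5. Replace eluates already frozen in plain water with new samples or spare spots of validated stability, since no fixed factor corrects them.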